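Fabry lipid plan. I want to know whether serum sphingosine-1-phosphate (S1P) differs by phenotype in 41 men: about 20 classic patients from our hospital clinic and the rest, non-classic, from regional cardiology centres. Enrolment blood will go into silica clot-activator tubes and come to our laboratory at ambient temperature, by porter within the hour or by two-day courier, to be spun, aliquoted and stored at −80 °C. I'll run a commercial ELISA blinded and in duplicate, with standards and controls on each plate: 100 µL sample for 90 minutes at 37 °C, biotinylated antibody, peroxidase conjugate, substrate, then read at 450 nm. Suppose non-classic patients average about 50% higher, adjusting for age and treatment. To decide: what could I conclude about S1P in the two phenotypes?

Serum S1P depends on what happens in the tube. Platelets release it during clotting, and red cells, a major reservoir, keep exporting it while they remain in contact with serum. They also lack the main enzymes that degrade it. Two days unspun at ambient temperature could plausibly add 50% or more.

Here that delay follows phenotype: classic samples arrive within the hour, while non-classic samples come by courier. The artefact therefore pushes in exactly the observed direction. Blinding, duplicates and plate controls cannot remove S1P already added, and adjustment cannot separate transport from phenotype when they coincide.

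Every site should use the same clotting time, spin and freeze locally, and ship on dry ice. Paired tubes from a few donors, spun at one and 48 hours, would show the size of the drift.

As planned, I could conclude nothing about a phenotype difference in S1P, because handling alone could explain the whole result.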